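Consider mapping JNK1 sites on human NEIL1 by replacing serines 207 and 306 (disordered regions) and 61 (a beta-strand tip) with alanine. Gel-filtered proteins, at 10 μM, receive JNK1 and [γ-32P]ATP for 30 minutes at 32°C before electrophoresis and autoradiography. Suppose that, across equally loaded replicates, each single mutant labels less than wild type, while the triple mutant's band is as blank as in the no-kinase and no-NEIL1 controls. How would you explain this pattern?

Let's start with what the band measures, which is the total radioactive phosphate on NEIL1. If three serines each accept phosphate, removing one should weaken the band and removing all three should erase it. The no-kinase control shows that labelling needs JNK1, while the no-NEIL1 control shows that we are not looking at autophosphorylated kinase running at a similar position.

Now we ask what else differs between mutant and wild type. Equal loading matches the amount of protein, but it would not cancel a difference in folding. Could the triple mutant simply be damaged? Serines 207 and 306 lie in disordered regions, where alanine has little structure to disrupt. Serine 61 is a more plausible concern, but a strand tip will usually tolerate such a small change, and gel filtration argues against gross aggregation. To explain a blank band, misfolding would have to hide every remaining site or abolish kinase recognition almost completely. Partial unfolding tends to expose sites, and each single mutant is still a substrate, so this is unlikely.

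We also cannot assume that the remaining sites label at unchanged rates in each mutant. They may compete for kinase or influence one another, and a 30-minute endpoint may be near saturation. That could distort their apparent shares, so the three decreases need not add up to the wild-type signal. It would not readily conceal a substantial independent fourth site, which should still label in the triple mutant.

The best explanation is that JNK1 phosphorylates NEIL1 at serines 61, 207 and 306, and that together they account for all detectable labelling under these conditions. Each single mutant retains two sites, while the triple has none left. This is an in vitro assignment, and it does not tell us whether individual molecules carry all three phosphates or whether the same sites are used in cells.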